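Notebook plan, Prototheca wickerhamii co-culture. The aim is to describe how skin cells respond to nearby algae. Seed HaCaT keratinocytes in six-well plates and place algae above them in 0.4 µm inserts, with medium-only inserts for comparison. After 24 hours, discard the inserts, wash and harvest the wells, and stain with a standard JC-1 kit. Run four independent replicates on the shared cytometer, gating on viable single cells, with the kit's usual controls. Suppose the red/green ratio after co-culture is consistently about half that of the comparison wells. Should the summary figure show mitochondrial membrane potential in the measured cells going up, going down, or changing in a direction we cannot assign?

The first thing to establish is whose fluorescence reaches the cytometer. Prototheca has mitochondria of its own and could contaminate a mixed harvest, but its cells, including released endospores, are several micrometres across and will not cross an intact 0.4 µm membrane. They leave with the insert before any dye is added, so they can neither be counted as keratinocytes nor compete for JC-1.

Soluble products do cross, and the algae may consume glucose or acidify the shared medium over 24 hours. Those are possible causes of a real keratinocyte response, which is what the plan sets out to describe. For them to falsify the readout, they would have to interfere during staining, and the wash removes the conditioned medium beforehand.

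The wash also discards detached cells, and the viability gate excludes dead ones. That restricts the result to attached survivors, but losing the most damaged cells would tend to hide depolarization, and would hardly manufacture it. Harvesting can stress mitochondria, although both arms receive the same handling, and four independent replicates make an accident of timing unlikely.

Once inside the cells, JC-1 accumulates in polarized mitochondria and forms red aggregates, while lower potential favours the green monomer. Aggregation is the intended signal, so there is no reversal of the kind seen with dyes used in quenching mode. The ratio reduces sensitivity to cell size and mitochondrial content, and the kit's uncoupler control checks the direction of response. Altered dye efflux is conceivable, but nothing described points to it. The ratio is not linear in voltage, however, so its halving does not mean that the potential halved.

The figure should show mitochondrial membrane potential going down in viable co-cultured HaCaT cells relative to the medium-only comparison, plotted as a red/green ratio of about half. I am confident in that direction, and the design supports it as written.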